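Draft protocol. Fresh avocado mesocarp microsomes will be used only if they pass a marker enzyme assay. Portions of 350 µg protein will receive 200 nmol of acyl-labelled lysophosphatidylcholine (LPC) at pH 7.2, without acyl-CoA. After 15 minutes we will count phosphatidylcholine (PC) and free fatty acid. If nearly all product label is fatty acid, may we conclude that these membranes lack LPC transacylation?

Comments. A generally inactive preparation is the first thing reviewers will suspect, and the marker assay answers them.

However, absence is being inferred from a single, abundant dose of reactant. Oversupply can steer material away from the very product being sought. Too much of a short crosslinker, for instance, lowers some polymers' softening temperature, probably because it loops back on itself without joining chains.

Your LPC dose is about forty times the 14 nmol/mg native to safflower microsomes, where a large excess can replace PC with fatty acid as the chief product. Evidence is limited and the cause unknown, but avocado might likewise conceal real transacylation. Test at its own LPC level before concluding anything.

1. Quantify the membranes' LPC band by gas chromatography of its methyl esters, using an internal standard.
2. Add a matching amount, with further tubes at half, double and fivefold.
3. Include labelled diacylglycerol in the transacylation total, as it probably arises from PC.
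4. Correct amounts for isotope dilution, scaling specific activity by added LPC over total LPC.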